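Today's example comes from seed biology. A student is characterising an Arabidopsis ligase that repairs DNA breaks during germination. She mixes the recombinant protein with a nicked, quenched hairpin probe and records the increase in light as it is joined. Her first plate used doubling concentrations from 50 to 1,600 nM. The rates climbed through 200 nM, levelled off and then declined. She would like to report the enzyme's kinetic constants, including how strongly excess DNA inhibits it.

She cannot yet say that DNA inhibits anything. Probes of this kind, called molecular beacons, can have a concentration limit of their own, beyond which the light trails behind the chemistry. Early slopes then shrink while the enzyme carries on normally. Her software would turn that into a false Ki, and a plain saturation fit would probably pull Km and Vmax down. Trouble can start near 300 nM, although that value is poorly established and the cause is unproven.

Her most useful move is to rebuild the plate beneath the limit. For a Km around 120 nM, she should use triplicates at 11, 22, 45, 75, 110, 150, 190 and 225 nM. Wells at 300, 600 and 1,200 nM serve to locate her own probe's limit. ATP should be saturating, with enzyme near 1 nM, or lower if the dilute wells run out too fast.

She also needs two standard curves, one of nicked probe and one of sealed probe assembled with an unbroken strand. Subtracting the nicked slope from the sealed slope gives the signal per nanomolar product. Standards can correct steady dimming, but she cannot assume they correct lateness. She must therefore read each trace and set her cutoff comfortably below the first lag or drop in rate.

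Now for her inhibition question. She repeats the full range under identical conditions with fluorescently end-labelled DNA lacking the quencher, stops early, and resolves the products on a urea gel. She multiplies each ligated fraction by its starting concentration, because saturation alone lowers the fraction. Only a decline in these amounts would support inhibition.

She then converts the accepted slopes to rates, fits v = Vmax[S]/(Km + [S]), and divides Vmax by enzyme concentration for kcat. So short a range gives modest precision, so she checks that removing the top point changes little, and explains her exclusions. Should Km lie near or beyond the limit, she needs gel time courses.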